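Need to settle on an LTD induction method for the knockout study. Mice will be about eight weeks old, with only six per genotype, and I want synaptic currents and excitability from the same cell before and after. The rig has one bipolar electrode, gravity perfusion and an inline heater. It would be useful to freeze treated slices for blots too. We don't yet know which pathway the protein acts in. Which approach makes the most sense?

I'd use bath NMDA as the main method, with DHPG on separate slices from the same mice, since you could otherwise miss an mGluR phenotype. Both treat the whole slice, which suits blots, whereas 1 Hz stimulation reaches few synapses and is unreliable at eight weeks.

Assuming CA1, start with 20 µM NMDA for 3 minutes, or 100 µM (RS)-DHPG for 5 to 10 minutes, at 30 to 32°C and 2 to 3 mL/min. Follow NMDA immediately with 100 µM APV for 5 minutes from a third primed line, because plain washout can leave some cells irreversibly depolarised at this age, probably through lingering NMDA. Use ACSF with 1.3 mM magnesium, and 1 mM ascorbate may help too. Cut off CA3 and match your lines' delays, since early APV can block LTD. Pilot on spare wild types, aiming for 25 to 40% depression. If cells still recover poorly from NMDA, check APV arrival, then drop to 15 µM.

Use a potassium gluconate internal with ATP, GTP and phosphocreatine, without QX-314. Run current steps, record a 10 minute EPSC baseline at -70 mV, induce, follow for 40 minutes and repeat the steps from the same membrane potential. Reject cells whose access changes over 20%, and include vehicle controls (with the APV step for NMDA) because excitability drifts with dialysis. If dialysis prevents LTD, try perforated patch.

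For blots, treat sister slices the same way in mesh inserts and freeze them with matched vehicle controls at about 5 and 30 minutes. GluA1 Ser845 dephosphorylation is a good check that NMDA worked.

Work blind and analyse by mouse. Six per genotype will only reveal large differences, so if cells are scarce, patch with NMDA and screen DHPG with fields.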